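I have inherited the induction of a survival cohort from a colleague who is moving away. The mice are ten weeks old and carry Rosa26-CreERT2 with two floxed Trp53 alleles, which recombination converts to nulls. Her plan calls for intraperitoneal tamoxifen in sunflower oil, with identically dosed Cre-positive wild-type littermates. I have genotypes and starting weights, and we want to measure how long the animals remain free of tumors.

Could the injection itself distort survival? I would worry if the switch left p53 abundant and ready to fire, as E3-dead MDM2 does. Tamoxifen in oil delivered into the abdomen can then wreck the mutant gut while controls look fine, and I would inject under the skin instead. But my switch removes p53, so there will be no accumulated pool for the procedure to activate. I have no reason to change routes. I will follow her approved intraperitoneal schedule, confirm deletion and begin routine weighing and tumor checks.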